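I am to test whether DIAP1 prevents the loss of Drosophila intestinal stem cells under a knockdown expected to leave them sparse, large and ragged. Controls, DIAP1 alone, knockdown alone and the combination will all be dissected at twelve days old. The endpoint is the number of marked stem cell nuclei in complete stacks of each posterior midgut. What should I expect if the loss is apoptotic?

Ageing changes stem cell numbers, but all four groups will be the same age. What gives me pause is that my rescue tool can change a second trait, and any readout sensitive to that trait would misreport the rescue. DIAP1 can enlarge these cells by itself, and larger cells are more convoluted, so it can make a size or shape defect seem to persist.

For that to mislead me, size must enter the endpoint. I am counting nuclei through the whole region, however, and each counts once, however broad its cell.

I expect the combination to retain more stem cells than knockdown alone, approaching the DIAP1-only count if protection is complete. The survivors may well be large. I will count them all and compare totals per gut as planned.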